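A mutation appears in one evolving flask and is gone by the next sample. It still lowers the proportion of mutated genes that replicate flasks share. Treatments with many such mutations seem less repeatable, however similar their permanent changes.

In visual search, people are scored on learning to disregard a frequently distracting location. Those most easily distracted have most to gain, and so look like better learners. In each case, an unintended ingredient shifts the score.

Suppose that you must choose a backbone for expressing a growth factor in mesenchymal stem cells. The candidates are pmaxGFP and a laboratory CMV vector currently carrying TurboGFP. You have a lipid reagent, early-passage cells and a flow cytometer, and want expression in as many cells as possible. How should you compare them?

The candidates carry different markers, and any count of detectable cells favours the more conspicuous marker.

| Score | Intended meaning | Extra ingredient |
|---|---|---|
| Gene overlap | Repeatability | Passing mutations |
| Suppression | Learning | Distractibility |
| Percent positive | Vector performance | Reporter brightness |

A direct contest could thus be decided by a protein that the growth factor will replace.

The fact to learn is that related GFPs aren't interchangeable. Exchanging pmaxGFP's reporter for TurboGFP lowers brightness and percent positive, so the unmodified kit plasmid looks deceptively strong. Give both backbones the same reporter, in the same position and translation start context. Transfect equimolar amounts on several days, and choose using within-day ratios of percentage and intensity.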